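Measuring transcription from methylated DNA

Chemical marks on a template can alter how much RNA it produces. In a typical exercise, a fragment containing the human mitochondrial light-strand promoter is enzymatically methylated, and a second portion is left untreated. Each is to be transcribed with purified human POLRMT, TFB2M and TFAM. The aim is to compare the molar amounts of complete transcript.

Prime both reactions with the 5′-phosphorylated, end-labeled trinucleotide spanning +1 to +3. Although its identical bases suggest slippage, it is extended efficiently and specifically. The alternatives that look safer do worse: the dinucleotide slips or forms a dead end, and the trimer shifted to finish on the first different base primes poorly. This preference is not established for methylated DNA, so confirm clean, full-length extension on both templates. To obtain primed yield, multiply total primer concentration by run-off counts divided by total lane counts, including unextended primer.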